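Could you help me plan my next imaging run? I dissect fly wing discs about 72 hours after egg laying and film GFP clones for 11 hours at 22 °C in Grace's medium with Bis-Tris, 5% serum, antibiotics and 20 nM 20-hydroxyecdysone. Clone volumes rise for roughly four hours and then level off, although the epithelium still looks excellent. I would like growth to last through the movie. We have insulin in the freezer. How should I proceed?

Reaching for insulin is the common response, but it assumes that a stimulus is missing when an inhibitor may be present. Extracellular adenosine can suppress fly cell proliferation. Larvae remove it with secreted deaminases, and your recipe was developed mainly for older discs. Test adenosine deaminase (ADA) first.

1. On the day, add 41.5 µl of freshly diluted 10 µg/ml ADA to 50 ml of your medium, giving 8.3 ng/ml. Note the specific activity.
2. Place sibling discs in ADA or vehicle from dissection onward. Leave some of each unimaged to reveal light damage.
3. Calculate hourly clone growth as ln(V₂/V₁)/(t₂ − t₁), where V is volume and t is time. Compare rates and mitoses after your fourth hour.

If ADA prolongs growth, your plateau depended on the medium. Support for the enzyme is qualitative and the best dose is unsettled, so you may need to titrate. If it does nothing, turn to oxygen supply, compression and insulin signalling. Skip the juvenile hormone analogue methoprene, which reportedly gave no benefit.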